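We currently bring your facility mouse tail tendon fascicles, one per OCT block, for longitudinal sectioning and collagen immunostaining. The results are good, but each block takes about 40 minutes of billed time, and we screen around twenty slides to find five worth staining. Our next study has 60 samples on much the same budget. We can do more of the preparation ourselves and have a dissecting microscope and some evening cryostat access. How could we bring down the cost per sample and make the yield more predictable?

Put several fascicles in each block, on OCT already cut flat on the chuck. Five per block turns 60 samples into twelve blocks, or about eight billed hours instead of forty at the current rate. Most rejected slides probably come from a thin fascicle drifting out of the cutting plane: a 1° tilt over 5 mm is nearly 90 µm.

Use your evening access to face blank OCT blocks, then lock the head angle and mark each chuck's rotation. Under the dissecting microscope, lay 5 to 8 mm lengths straight and parallel, about 1 mm apart, on the frozen face, touching along their whole length. Add a thin cover of chilled OCT and freeze at once, without melting the bed. Leave the blocks on their chucks and book us on the same cryostat before the angle changes, so we can reseat them at their marks. Freezing them against the floor of a flat mould is simpler, but aligning that block won't correct a fascicle that froze tilted or bowed.

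Keep an asymmetric layout and a photographed map, and spread experimental groups across blocks. Ask us for serial 8 to 10 µm sections from first contact, several per slide, and check them unstained under polarised light, where collagen is bright.

Pilot two blocks of spare tissue to confirm timing, staining and yield. Both ends of a fascicle should appear within a few sections of each other. If those work, cutting them yourselves would save more. If you only need surface labelling, whole mount confocal imaging avoids sectioning, though antibodies penetrate the core poorly.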